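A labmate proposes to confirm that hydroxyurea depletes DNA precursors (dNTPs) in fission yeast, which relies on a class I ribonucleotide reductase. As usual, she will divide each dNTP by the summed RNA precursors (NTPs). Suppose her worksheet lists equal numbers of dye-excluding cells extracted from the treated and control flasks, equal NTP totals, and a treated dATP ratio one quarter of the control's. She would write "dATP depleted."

**Review**

Her wording would be justified. Such ratios deceive when NTPs per intact cell change, as in human cancer lines, where methyl methanesulfonate can double or triple major NTPs. Because laboratories see different responses, one's own NTP values must settle the matter, and hers already would. Equal totals from equal numbers of intact cells mean that the denominator held still, so dATP itself fell. That is also what hydroxyurea should do to cells dependent on a class I enzyme. She should keep the ratio and record depletion.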